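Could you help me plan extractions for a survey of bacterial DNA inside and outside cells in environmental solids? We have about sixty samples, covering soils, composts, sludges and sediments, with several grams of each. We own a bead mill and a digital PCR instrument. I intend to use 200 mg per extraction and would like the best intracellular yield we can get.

Your biggest decision is whether solids enter the bead tube. Including them captures attached cells, but can forfeit more DNA than it gains, sometimes nearly all of it in sediment.

Begin sediments with gentle washes in 0.12 M sodium phosphate (pH 8), adding 50 mg of acid-washed polyvinylpolypyrrolidone. Clear solids at 500×g for 10 minutes, then collect cells at 10,000×g for 30 minutes, keeping everything at 4 °C. Lyse just the cells, and purify extracellular DNA from the final supernatant.

Give the other materials 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor. Spin likewise, but reunite solids and cells for lysis.

These defaults rest on little evidence and don't hold in every lab. For each matrix, spike replicates with distinguishable gram-positive cells, gram-negative cells and free DNA. With buffers fixed, compare recovery from cells, solids and their mixture, and keep solids apart whenever the mixture underperforms cells alone. Before committing, check both fractions for spike crossover, and compare native 16S yields and profiles.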